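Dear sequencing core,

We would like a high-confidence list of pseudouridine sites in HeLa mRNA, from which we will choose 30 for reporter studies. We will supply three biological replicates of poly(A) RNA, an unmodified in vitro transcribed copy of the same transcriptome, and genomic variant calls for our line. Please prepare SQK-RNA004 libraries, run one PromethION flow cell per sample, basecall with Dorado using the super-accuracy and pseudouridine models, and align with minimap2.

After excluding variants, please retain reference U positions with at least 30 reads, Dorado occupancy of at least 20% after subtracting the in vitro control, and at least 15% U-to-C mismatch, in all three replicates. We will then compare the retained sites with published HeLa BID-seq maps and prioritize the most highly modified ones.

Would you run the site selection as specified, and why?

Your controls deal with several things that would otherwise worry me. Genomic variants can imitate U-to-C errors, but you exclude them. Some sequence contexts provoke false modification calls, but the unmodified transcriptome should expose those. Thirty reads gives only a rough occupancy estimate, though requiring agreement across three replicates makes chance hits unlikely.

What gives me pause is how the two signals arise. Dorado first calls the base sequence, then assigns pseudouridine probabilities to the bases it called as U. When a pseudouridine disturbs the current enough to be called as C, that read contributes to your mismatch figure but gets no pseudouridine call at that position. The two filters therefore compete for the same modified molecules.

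How often, then, should a real pseudouridine be called as C with this kit? That error became a familiar marker with RNA002, but RNA004 has a different pore and newer basecalling models. If they read pseudouridine correctly as U, a fully modified site could show high Dorado occupancy and almost no mismatch. Your 15% rule would then discard the very sites you want, and consulting BID-seq afterward could not restore them. Reports on how much miscalling remains are mixed, so I would check the mismatch at established HeLa sites in your own reads.

Miscalls may lower occupancy at some positions, but a C can also come from mismapping, so I would leave those reads out of the modified count.

I would run the sequencing as requested and drop the mismatch requirement. Keep the variant exclusion, the 30 read minimum and the 20% occupancy threshold after control subtraction in all three replicates. Rank by that corrected occupancy, and choose your 30 from the highest sites that also have independent support from BID-seq.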